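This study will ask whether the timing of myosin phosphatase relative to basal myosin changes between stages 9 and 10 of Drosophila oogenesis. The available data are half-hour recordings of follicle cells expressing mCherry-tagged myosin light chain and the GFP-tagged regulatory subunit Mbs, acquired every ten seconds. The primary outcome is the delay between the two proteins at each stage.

Whole-cell averaging is the customary starting point, but Mbs moves toward myosin with little change in its basal total, so broad masks cancel the signal. We will therefore compare cell means with a small square, fixed relative to each cell inside the half-maximum contour of its brightest time-averaged medial myosin patch. Delays will come from the cross-correlation peak of bleach-corrected, normalized local traces. Because no optimal size is established, both stages will use the smallest square giving stable delays. Local oscillation with a flat cell mean will be read as evidence of redistribution.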